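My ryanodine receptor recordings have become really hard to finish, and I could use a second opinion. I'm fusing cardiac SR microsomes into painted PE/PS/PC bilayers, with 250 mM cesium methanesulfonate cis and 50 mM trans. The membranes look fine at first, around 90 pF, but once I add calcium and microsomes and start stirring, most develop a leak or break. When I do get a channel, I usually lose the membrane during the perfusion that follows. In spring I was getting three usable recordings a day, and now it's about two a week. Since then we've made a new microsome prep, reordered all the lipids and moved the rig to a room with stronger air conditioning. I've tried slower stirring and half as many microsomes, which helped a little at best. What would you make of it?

My best bet is the new lipids, possibly made worse by a colder room. Halving the microsomes barely helped, and calcium binding to PS can expose a marginal PE-rich mix.

Compare the old and new labels, and measure the bath temperature. POPE melts near 25 °C, so a few degrees could matter if you use it. Oxidized lipid also causes leaks. Make 5:3:2 DOPE/DOPS/DOPC from unopened ampoules, at 25 to 40 mg/mL in fresh decane, and shield the rig from drafts.

To separate the causes, run about five blank membranes, adding stirring, calcium and microsome storage buffer at five minute intervals. Failure with stirring alone suggests vibration or a damaged aperture, so try another cup. Failure after calcium points to lipids, and failure after buffer to contamination. If all survive, suspect the prep and compare it with a spring aliquot, or pellet and resuspend it in fresh sucrose buffer.

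Meanwhile, you can often skip perfusion. Once a channel appears, stop stirring, chelate cis calcium to your target with pH-adjusted EGTA, and raise trans cesium to 250 mM to discourage further fusion. When you must perfuse, match inflow and outflow at about 1 mL/min, aimed away from the aperture. If membranes remain fragile, a smaller hole, around 100 to 150 µm, trades slower fusion for longer life.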